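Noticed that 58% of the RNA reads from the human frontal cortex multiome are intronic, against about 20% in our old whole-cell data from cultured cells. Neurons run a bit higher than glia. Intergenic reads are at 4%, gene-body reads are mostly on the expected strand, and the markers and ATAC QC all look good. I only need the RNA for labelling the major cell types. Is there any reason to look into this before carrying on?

No, carry on. An intronic fraction of 58% is normal for human cortex nuclei, where roughly 50 to 70% is common. Nuclei are rich in unspliced transcripts, whereas your whole cells were dominated by mature cytoplasmic mRNA. Neurons run higher partly because they express many very long genes. Your low intergenic fraction and correct strandedness also argue against meaningful genomic DNA contamination.

For the labelling, I'd do the following:

1. Make sure your count matrix includes introns, or you'll discard over half your signal. Cell Ranger ARC includes them by default, while STARsolo needs the GeneFull option.
2. Cluster on the RNA and label with a few markers per type. Use SLC17A7 and SATB2 for excitatory neurons, GAD1 and GAD2 for inhibitory neurons, AQP4 and SLC1A2 for astrocytes, PLP1 and MOBP for oligodendrocytes, PDGFRA for their precursors, CSF1R and P2RY12 for microglia, and CLDN5 for endothelium.
3. If you prefer automated labels, choose a single-nucleus reference, such as the Allen Institute's human cortex data, because it shares your bias towards long genes.

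Keep the minimum UMI cutoff fairly permissive. Glia usually yield much less RNA than neurons, so a threshold chosen from the neuronal counts can quietly remove good microglia and oligodendrocytes.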